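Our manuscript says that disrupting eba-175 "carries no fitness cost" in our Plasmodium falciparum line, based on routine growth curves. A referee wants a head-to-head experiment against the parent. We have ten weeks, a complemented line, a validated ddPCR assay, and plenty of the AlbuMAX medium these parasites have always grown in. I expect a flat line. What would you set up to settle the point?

I would compete them in AlbuMAX and human serum at the same time. A flat line in AlbuMAX alone would leave your claim open, because that supplement can conceal a severe cost of ligand loss. The reason is unknown, and it may not apply to EBA-175.

In week one, make 0.5% AlbuMAX II medium and 10% serum medium from a common base, choosing non-immune, blood-group-compatible serum. Condition all three lines individually in each for two cycles, so that adjustment to new medium is not mistaken for a defect.

Over the next sixteen days, run knockout against parent and complement against parent in both media. Begin replicate wells with equal numbers of synchronized rings, keep cells, lots and handling matched, and take ddPCR samples at mixing and every cycle.

For each well, plot ln(edited/parent) against cycle, omitting unquantifiable points. Reverse the slope's sign to obtain the cost, and test for an interaction between cycle and medium. Complementation should remove a real cost.

Use the remaining weeks for another serum pool and erythrocyte donor. If everything stays flat, write "no detectable cost in either medium", and use AlbuMAX for later work.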